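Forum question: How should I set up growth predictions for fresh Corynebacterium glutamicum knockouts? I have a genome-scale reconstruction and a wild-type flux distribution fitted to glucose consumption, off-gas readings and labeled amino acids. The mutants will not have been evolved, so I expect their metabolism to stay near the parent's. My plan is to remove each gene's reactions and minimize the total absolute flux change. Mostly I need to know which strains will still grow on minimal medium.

Best answer: A flux has a numerical value only relative to its written equation. A → B at rate 6 is the same process as 3A → 3B at rate 2. Your objective penalizes losing them differently, so notation could determine which knockouts appear dead. Both make six units of B, which is why you should compare production, using Minimization of Metabolites Balance.

Make all fluxes nonnegative by splitting reversible reactions in the matrix S and your reference w. Give every internal metabolite, including cofactors, the turnover tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0, your bounds and the deletion. Keeping that minimum, settle ties with the smallest summed absolute relative flux change, skipping zero references. Then read off biomass flux.

Make sure that opposing fluxes aren't faking production, and that growth is unique at the optimum and survives consistent rescaling. Try other well-fitting references too. The accuracy evidence is slim and comes from yeast, so start with mutants whose phenotypes you already know.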